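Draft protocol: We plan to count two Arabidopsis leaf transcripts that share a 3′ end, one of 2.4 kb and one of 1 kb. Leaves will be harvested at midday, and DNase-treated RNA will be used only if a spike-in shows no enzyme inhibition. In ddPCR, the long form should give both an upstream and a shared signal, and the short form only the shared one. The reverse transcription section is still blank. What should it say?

Comments: Plant extracts bring inhibitors to mind, but the spike-in screens for those. Less obviously, the assay judges a molecule's extent from a replica of it. Anything that interrupts the replica makes the original seem shorter. Incomplete cDNAs of your long transcript would be scored as the 1 kb form, exaggerating its abundance.

This can happen with either one-step or two-step RT-ddPCR, and labs report conflicting results for unknown reasons. The method below can retain linkage over almost 3 kb in mammalian RNA, but its success in leaves remains to be checked.

1. Extract cold, and pipette gently instead of vortexing.
2. Reverse transcribe about 500 ng in a tube, using SuperScript IV and one gene-specific primer just beyond the shared amplicon. Add no hexamers.
3. Partition the cDNA at a dilution that leaves over 80% of droplets negative for both targets.
4. Assess a synthetic long transcript by electrophoresis, then assay it in leaf RNA, in large excess over the native forms. Proceed if its Poisson-corrected intact fraction is close to the electrophoresis value.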